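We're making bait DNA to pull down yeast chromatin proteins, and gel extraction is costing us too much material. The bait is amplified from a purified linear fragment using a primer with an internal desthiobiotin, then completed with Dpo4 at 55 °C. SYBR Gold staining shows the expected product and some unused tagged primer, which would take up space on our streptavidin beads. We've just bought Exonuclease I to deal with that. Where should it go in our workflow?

Most people would add it straight to the finished reaction, but cooling to 37 °C lets spare primers anneal, and Dpo4 may convert them into nuclease-resistant dimers before they are digested. Tagged dimers would occupy your beads too.

Instead, remove the polymerase and dNTPs on a column directly after the 55 °C step, since Dpo4 tolerates brief heating. Add magnesium-containing buffer to 1X, then digest, inactivate and clean up again, checking by gel for new small products. Omit the added column only if amplification has already made the primers undetectable.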